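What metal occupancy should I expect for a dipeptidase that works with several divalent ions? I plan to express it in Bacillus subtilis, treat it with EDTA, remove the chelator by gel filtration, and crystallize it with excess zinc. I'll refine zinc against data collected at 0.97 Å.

Leftover EDTA shouldn't steal your zinc, because you're removing it. However, your model allows only one explanation for the density, and a restricted fit pushes any mismatch into its remaining variables. Surgeons' fluorescence maps suffer this way: forcing the background downward when lamp light tilts it upward probably understates the tumour marker.

With the element locked, occupancy takes the strain. True zinc might refine near 1.0, but a full manganese site would give about 0.8, inviting you to blame poor loading.

An M17 aminopeptidase from E. coli can keep manganese at both sites despite EDTA and zinc-only crystallization, with strong anomalous peaks near 1 Å. That's only grounds for suspicion with your enzyme and host. Test it before final refinement by looking for manganese fluorescence at 5.90 keV and adding a 1.305 Å dataset from the same crystal, beyond the zinc edge. Zinc peaks should shrink roughly fivefold there, whereas manganese peaks should grow.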